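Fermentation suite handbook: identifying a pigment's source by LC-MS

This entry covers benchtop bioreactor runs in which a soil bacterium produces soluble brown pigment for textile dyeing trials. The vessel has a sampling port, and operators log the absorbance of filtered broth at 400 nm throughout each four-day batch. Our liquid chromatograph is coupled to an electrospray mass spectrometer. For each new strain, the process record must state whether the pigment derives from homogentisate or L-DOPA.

1. **Find the start of browning in a pilot batch.** Use the first sustained rise at 400 nm or the first visible tint. Flask timings may not carry over to a stirred vessel.

2. **Draw the key sample as soon as colour appears.** This step matters most. Do not wait for the steep part of the absorbance curve or for harvest. Homogentisate (HGA) can be largely gone within 12 h while pigment keeps building, and a mass spectrometer cannot recover a precursor that has already polymerized.

3. **Bracket the onset at intervals of 12 h or less.** Sampling too early also misses HGA. The pattern is known chiefly from one *Aeromonas* strain in shaken culture, so check it with a time course in your reactor.

4. **Process each draw promptly.** Centrifuge at 16,000 × g for 10 min, add 100 µL of glacial acetic acid per mL of supernatant, centrifuge again and store at −20°C. Acid slows oxidation, although other acidification methods may serve equally well.

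5. **Dilute threefold in 10 mM acetic acid and filter at 0.45 µm.** This protects the column.

6. **Separate 20 µL on C18 (4.6 × 250 mm, 5 µm).** Use 90% 10 mM acetic acid and 10% methanol at 1 mL/min, splitting the flow if the source requires it.

7. **Monitor negative ions at m/z 167 for HGA and 196 for L-DOPA.** Match retention times to standards, because other compounds can share these masses.

8. **Interpret late negatives cautiously.** If brown broth lacks HGA, sample the next batch earlier. L-DOPA alone proves little, as nonproducing cultures can contain it.

9. **Tie the precursor to the pigment.** Compare an unpigmented relative or, for the strongest evidence, show that deleting *hppD* abolishes HGA and colour and that complementation restores them.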